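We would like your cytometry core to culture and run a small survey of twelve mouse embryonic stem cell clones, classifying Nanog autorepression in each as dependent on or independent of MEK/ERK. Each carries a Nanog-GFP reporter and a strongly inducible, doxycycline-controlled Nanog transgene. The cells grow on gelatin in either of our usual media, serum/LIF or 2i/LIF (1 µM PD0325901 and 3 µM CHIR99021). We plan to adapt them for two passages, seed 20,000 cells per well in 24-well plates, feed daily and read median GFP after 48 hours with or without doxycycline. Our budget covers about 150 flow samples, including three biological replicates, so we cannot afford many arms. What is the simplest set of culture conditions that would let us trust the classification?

The obvious design compares serum/LIF with 2i/LIF, each with and without doxycycline. A clone that lowers GFP in serum but not in 2i would then be called MEK/ERK dependent.

However, that pattern could arise without any role for MEK. The 2i medium also contains CHIR99021, which inhibits GSK3 and relieves TCF7L1 repression of pluripotency genes, including Nanog. It usually lacks serum too. Either difference might mask autorepression, and replication would not separate them. The comparison should therefore differ by PD0325901 alone. Serum/LIF is the sensible base, since it supports these cells while leaving ERK active.

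Could the reporter hide real repression? Stable GFP lags behind transcription, but several divisions in 48 hours should dilute it enough. MEK inhibition will probably raise baseline GFP and shrink the Nanog-low population, so each induced sample needs comparison with its own uninduced partner. Doxycycline itself is unlikely to lower the reporter appreciably at ordinary doses.

Two risks remain. Incomplete MEK inhibition could make a dependent clone look independent, while weaker transgene induction under the inhibitor could do the reverse. The dose, daily feeding and strong inducibility make both fairly unlikely, and neither needs flow samples to check.

The recommended conditions are serum/LIF with vehicle and serum/LIF with 1 µM PD0325901, each adapted for two passages and then run with and without doxycycline. This uses 12 clones × 4 conditions × 3 replicates = 144 samples, leaving room for GFP-negative controls. As the one precaution, blot parallel wells for phospho-ERK and induced Nanog.

Classify each clone by its ratio of induced to uninduced median GFP. Repression that reproducibly weakens with the inhibitor is dependent, and repression that persists at similar strength is independent. Clones with noisy ratios or no repression in vehicle remain unclassified. This should identify strong dependence with good confidence, although three replicates may not resolve partial effects.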